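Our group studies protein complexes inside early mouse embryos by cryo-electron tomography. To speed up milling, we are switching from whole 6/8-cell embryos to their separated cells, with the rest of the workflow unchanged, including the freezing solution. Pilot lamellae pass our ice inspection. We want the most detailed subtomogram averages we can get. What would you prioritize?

Make cutting the cryoprotectant your priority. Once separated, these cells need only about a third of the whole-embryo amount. Anything beyond their need sacrifices contrast and alignment accuracy while still passing your inspection.

Use DMSO and ethylene glycol at 1.75% apiece for three minutes, raise both to 2.33% for another three, and freeze with gaps between cells. The second level vitrifies dependably, but the first alone is inadequate. If your equipment or cell size differs, bracket that final value and settle on the smallest concentration that repeatedly yields vitreous lamellae.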